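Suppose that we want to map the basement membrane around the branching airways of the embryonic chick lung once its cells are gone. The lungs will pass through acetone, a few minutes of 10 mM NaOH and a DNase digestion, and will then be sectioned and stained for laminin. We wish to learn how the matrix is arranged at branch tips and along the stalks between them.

A mild extraction does not guarantee a faithful scaffold. In embryonic and newborn mouse pancreas, this sequence leaves collagen and laminin behind, yet the architecture collapses and the basement membranes break up. Crosslinking with the carbodiimide EDC beforehand preserves both and still lets the cells be removed. Neither the damage nor the protection is established for chick lung, so the pancreas recipe serves as a starting point.

Before the acetone, agitate the lungs for 5 minutes at room temperature in 5 mM EDC in 0.1 M MES, pH 4.7, and rinse with water. Give matched lungs MES alone, then decellularize both sets identically. Keep the treatment short, since heavier crosslinking risks trapping cell-surface proteins.

Stain both sets, together with native lung, for laminin, nuclei and E-cadherin. The native sections show how continuous the basement membrane should be, which matters because a gap made by processing could be mistaken for a feature of a growing tip. Map the branches in scaffolds that match the native outlines and have lost their nuclear and E-cadherin staining.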